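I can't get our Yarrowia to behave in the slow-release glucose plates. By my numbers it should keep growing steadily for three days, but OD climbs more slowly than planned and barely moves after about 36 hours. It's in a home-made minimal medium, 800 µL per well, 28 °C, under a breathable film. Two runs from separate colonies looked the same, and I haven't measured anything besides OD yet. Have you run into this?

My best bet is that the medium stops supporting growth at around 36 hours, through acidification or a missing nutrient. I have no bench experience of my own, but measuring pH and glucose in a stalled well should narrow it down quickly. Accumulating glucose means something else is limiting, while none suggests the feed, although nitrogen-starved Yarrowia can keep turning glucose into citrate and lipid.

1. The medium may be acidifying. Ammonium uptake and acid secretion easily overwhelm a weak buffer. If pH is near 3 or below, use 100 mM MES at pH 6 to 6.5.
2. Thiamine or nitrogen may be running out. Yarrowia cannot make thiamine, and carryover can hide that initially. Add 1 mg/L, filter-sterilised, and check that you have about 5 g/L ammonium sulfate, plus magnesium and trace metals including iron.
3. Release may be below the nominal rate, since it can depend on the medium and can taper. In standard silicone plates, though not every formulation, ammonium above about 20 mM roughly halves measurable delivery. If your planned rate came from ammonium-free buffer, that could explain the slow climb, but not by itself the stall. Measure glucose in cell-free wells of your complete medium at 12, 24, 48 and 72 hours. If it falls short, use faster plates or a smaller fill. Even constant release gives at best linear growth, flattening as maintenance takes a larger share.
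4. Oxygen may be short, as 800 µL is a lot for a strict aerobe in a 96-well block. Try 500 µL at about 300 rpm on a 50 mm orbit, remembering that this also raises the feed per millilitre.
5. OD may be misleading you because of filaments or clumps. Look under the microscope, dilute readings into the linear range, and use dry weight from pooled wells if needed.

For the next run, compare your current medium with added buffer, thiamine, nitrogen and all three together, in triplicate alongside the cell-free wells. Include buffered commercial YNB with ammonium sulfate as both a control and a fallback medium. Humidify to about 80% and weigh the plate before and after, because three days under breathable film can lose enough water to distort OD.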